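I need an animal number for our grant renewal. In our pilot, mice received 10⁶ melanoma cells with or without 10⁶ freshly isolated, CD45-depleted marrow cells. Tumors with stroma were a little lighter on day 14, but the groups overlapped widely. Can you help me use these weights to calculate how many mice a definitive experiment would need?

Revisit the dose before calculating power, or you may budget for a needlessly weak effect. Fresh stroma can suppress clearly at one cell per ten tumor cells, barely at parity, and undetectably at twice the tumor number. Run another pilot with 10⁶ melanoma cells plus 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells, about twelve mice each, making 10⁵ versus none the primary comparison. Reports from different groups conflict, so this check matters. Confirm the best dose independently, then calculate your sample size from that repeat's effect and variance.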